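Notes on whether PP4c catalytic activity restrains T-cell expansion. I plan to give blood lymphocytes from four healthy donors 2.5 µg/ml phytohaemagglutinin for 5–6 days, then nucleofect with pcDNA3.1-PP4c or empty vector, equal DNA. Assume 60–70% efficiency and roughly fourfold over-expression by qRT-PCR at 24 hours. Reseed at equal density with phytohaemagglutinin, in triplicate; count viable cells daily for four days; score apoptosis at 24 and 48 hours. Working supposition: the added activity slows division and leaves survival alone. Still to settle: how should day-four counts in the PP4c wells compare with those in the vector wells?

If the added activity slows division without killing cells, the PP4c wells should hold fewer viable cells on day four, with apoptosis similar to the vector wells at 24 and 48 hours.

What could erase that difference is the transient, incomplete transfection. About 30–40% of the cells will carry no plasmid, and expression in the rest will fade as they divide. To hide the effect, expression would have to vanish before it had delayed much division, or the unaffected cells would have to dominate the culture. Neither is likely here. Most cells start out transfected, the transcript is up fourfold at 24 hours, and four days allows only a few doublings. Cells that later resume their normal pace do not recover the divisions they missed. Nucleofection stress should be shared, since both groups receive the same pulse and amount of DNA.

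As a rough illustration, suppose vector cells expand fourfold while PP4c-expressing cells expand 2.5-fold. With 65% transfected, the mixed culture expands about threefold and reaches roughly 75% of the vector count. Dilution by untransfected cells shrinks the gap but leaves its direction intact.

I therefore expect lower day-four counts in the PP4c wells, with the curves separating over the first two or three days and perhaps running more nearly parallel afterwards. The exact gap depends on how strongly division slows, and I will compare each donor's PP4c wells with that donor's vector wells.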